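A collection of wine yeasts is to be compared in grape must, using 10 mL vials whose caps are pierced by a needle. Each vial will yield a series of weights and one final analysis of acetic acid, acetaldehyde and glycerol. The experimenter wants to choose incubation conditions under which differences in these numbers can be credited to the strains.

Weight loss records the main flow of sugar to ethanol and CO2, while acetic acid and acetaldehyde represent only a sliver of that carbon. Their concentrations can therefore change greatly with little effect on the balance.

Both respond to oxygen. A needle leaves a path to air, and shaking speeds gas transfer into the liquid. Unequal uptake is probably why shaken replicates agree less well. Reducing the fill exposes more surface per milliliter, and the response can change direction: acetic acid tends to fall in a shaken 5 mL, but climbs with acetaldehyde far beyond wine concentrations in a shaken 3 mL. Either fill can reproduce the average CO2 curve of a bigger shaken vessel.

The practical conclusion is to leave 5 mL unshaken, the most repeatable option tested, and to judge the setup by its chemistry as well as its kinetics.

Because laboratories report mixed outcomes, verify this with about four strains and six replicates per candidate condition. Compare within-strain standard deviations divided by their means, and look for roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.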